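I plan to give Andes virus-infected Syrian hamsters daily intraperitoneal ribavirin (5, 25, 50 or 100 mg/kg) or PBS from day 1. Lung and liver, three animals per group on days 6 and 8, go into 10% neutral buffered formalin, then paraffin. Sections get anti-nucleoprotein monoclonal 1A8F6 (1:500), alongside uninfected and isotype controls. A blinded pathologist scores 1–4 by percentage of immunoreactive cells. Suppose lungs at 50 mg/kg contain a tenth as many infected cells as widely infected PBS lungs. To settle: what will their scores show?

The 50 mg/kg lungs will score clearly lower, most likely 1, against about 3–4 for PBS lungs.

The score follows the percentage of stained cells. If, for illustration, 60–80% of the scored cells are positive in PBS lungs, a tenth of that is 6–8%, which falls in the bottom category with roughly quartile cut-offs. The scale will show a large fall, but cannot show that it is tenfold, and it may not separate 50 from 100 mg/kg.

Ribavirin is mutagenic, so could loss of the 1A8F6 epitope make infected cells look negative? An epitope variant would have to take over much of the lung's viral population within six to eight days, independently in each animal. Ribavirin scatters mutations across the genome, leaving any one short epitope intact in the great majority of copies. The antibody is only applied after fixation, so it exerts no selection for escape. Infected cells will still stain, and the lower scores can be read as fewer infected cells.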